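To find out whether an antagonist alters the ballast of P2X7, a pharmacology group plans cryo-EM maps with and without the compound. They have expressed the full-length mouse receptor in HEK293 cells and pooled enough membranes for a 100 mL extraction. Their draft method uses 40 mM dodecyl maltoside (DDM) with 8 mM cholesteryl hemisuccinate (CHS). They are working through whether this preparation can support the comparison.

Start with how ballast density arises. Extraction replaces the membrane with a micelle of detergent and sterol, and reconstruction then combines many aligned receptors. Regions that hold the same position reinforce one another, while regions that vary blur away. The extraction must therefore preserve cytoplasmic order before any effect of a drug can be read.

That requirement causes trouble when the protein is human P2X7. Supplied with 8 mM CHS, it shows weak or absent cytoplasmic domains beneath an otherwise normal map, so it is extracted with about 17 mM.

Here the construct encodes the mouse receptor. HEK293 cells are human, but the higher requirement belongs to the human protein, and the mouse ortholog does not share it. It follows that the draft is appropriate.

For 100 mL, the group needs 4.0 mmol DDM, which is 2.04 g, and 0.80 mmol CHS Tris salt, which is 486 mg. They should purify one batch as usual, divide it between antagonist and vehicle, and process both datasets alike before comparing the ballast.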